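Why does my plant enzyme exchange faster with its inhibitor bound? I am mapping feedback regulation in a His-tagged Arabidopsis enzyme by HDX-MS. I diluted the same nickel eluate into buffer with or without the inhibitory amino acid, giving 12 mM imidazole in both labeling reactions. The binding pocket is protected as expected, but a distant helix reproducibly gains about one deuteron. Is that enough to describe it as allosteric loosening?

It is not enough yet. Imidazole might increase exchange only in the inhibitor-bound state, in which case identical carryover would still produce a difference. Evidence for such selectivity comes from one transporter, so check your enzyme directly.

Dialyze it, confirm inhibitor binding, and label free and bound protein, each with and without imidazole restored to its earlier equilibration and labeling levels at the same pH. Calculate bound minus free uptake for both pairs. A gain exceeding replicate error without imidazole supports your interpretation. A gain seen only after add-back depends on imidazole.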